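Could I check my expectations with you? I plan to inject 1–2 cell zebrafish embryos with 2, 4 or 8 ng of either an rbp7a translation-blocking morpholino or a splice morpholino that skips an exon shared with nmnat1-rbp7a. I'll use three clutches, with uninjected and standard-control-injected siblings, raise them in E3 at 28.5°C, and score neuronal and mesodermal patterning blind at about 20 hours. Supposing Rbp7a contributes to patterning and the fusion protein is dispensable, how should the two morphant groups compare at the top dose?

Let me start with what each one removes. The translation blocker should reduce Rbp7a and spare the fusion, which uses the nmnat1 start codon. The splice morpholino hits both, but if the fusion is dispensable, that extra loss adds nothing. On target, then, they should give the same kinds of defect, perhaps milder with the splice morpholino if already spliced maternal message contributes.

What gives me pause is 8 ng. At that dose, some morpholinos activate p53 and cause neural cell death, small heads and misshapen somites. This is becoming visible by 20 hours, in exactly the tissues you're scoring. It depends on sequence, so one of your morpholinos could do it while the other doesn't, and a healthy standard-control group won't exclude it. Blinding and extra clutches won't separate it from a real phenotype either. Worse splice morphants could then look like evidence for a fusion function, while two toxic morpholinos could look like confirmation.

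I'd check knockdown, compare them at the lowest effective doses, and add p53 co-knockdown and rescue with morpholino-resistant rbp7a mRNA. Under your hypothesis, that mRNA should rescue both groups.

So I'd expect a shared core of patterning defects, but at 8 ng the groups may well differ in severity or show extra damage, and only the shared, rescuable part should be credited to Rbp7a.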